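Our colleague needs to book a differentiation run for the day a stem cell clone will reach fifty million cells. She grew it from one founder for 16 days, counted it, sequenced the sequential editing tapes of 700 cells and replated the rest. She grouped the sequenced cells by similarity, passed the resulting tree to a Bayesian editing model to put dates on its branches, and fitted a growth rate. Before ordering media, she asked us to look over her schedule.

The booking should wait until the rate has been refitted. Holding a clustering tree such as UPGMA fixed while an editing model re-dates it can more than double estimated growth. A doubled rate halves the predicted wait, so the cells would be far from ready.

The suspected cause is that ancestors can carry only the initial edits all their descendants share. Wrongly grouped cells make ancestors look barely edited, and a model unable to regroup them packs divisions into the first days.

We recommend these steps.

1. Return to the tapes and infer topology and times jointly with SciPhy in BEAST 2. Use per-tape editing rates, unequal insertion probabilities and an origin fixed at 16 days. A thousand cells takes roughly two weeks, so a smaller random subset may suit the deadline, at some cost in precision.
2. If that is still too slow, build UPGMA from distances that respect edit order, multiply all branches by 16/root height, and fit a birth-death-sampling model to those fixed times. The dates may run early, and the interval ignores tree uncertainty.
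3. Estimate the sampling fraction, then compare with a run fixing it at 700/N, where N is the day 16 count. Fixing it can bias growth, possibly because recovery and filtering are uneven. Treat the estimate as an effective parameter.
4. Report r = birth rate − death rate with its interval. Birth, death and sampling cannot all be identified separately.
5. Compare exp(16r) with N, and ln(2)/r with the line's known doubling time. Do both for any time-varying model too, which could reach N through an unrealistic early burst.
6. Calculate the wait as ln(50,000,000/M)/r, where M is the number replated, repeating at both interval limits. This assumes growth continues unchanged.

Support for this ranking of methods is narrow, and rescaling may fail if tapes saturate early or editing rates drift. A count at the next passage will test the forecast.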